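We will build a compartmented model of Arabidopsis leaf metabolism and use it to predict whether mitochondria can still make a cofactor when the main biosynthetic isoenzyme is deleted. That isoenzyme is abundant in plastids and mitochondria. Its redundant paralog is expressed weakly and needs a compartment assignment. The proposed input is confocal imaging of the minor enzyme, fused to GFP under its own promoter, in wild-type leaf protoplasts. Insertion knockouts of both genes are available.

An assignment from wild type alone could wrongly predict that the deletion abolishes mitochondrial synthesis. In these cells, native-promoter BOLA1-GFP looks confined to plastids, yet also labels mitochondria once its more abundant paralog is knocked out.

We will check our minor enzyme for this by imaging its fusion in wild-type and main-isoenzyme-knockout protoplasts at matched settings, exposing for mitochondria. A strong-promoter fusion in wild type will be the second test. Each location will carry the condition that revealed it. Knockout-only signal will enter the deletion model, but will enter the wild-type model only with support from purified wild-type organelles.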